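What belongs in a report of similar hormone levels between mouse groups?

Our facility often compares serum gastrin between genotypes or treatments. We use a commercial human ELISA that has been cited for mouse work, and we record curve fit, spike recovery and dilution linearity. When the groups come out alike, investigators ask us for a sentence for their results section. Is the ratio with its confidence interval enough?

It is enough only once the assay has detected raised gastrin in real mice. A human kit can have mouse citations and still miss established hypergastrinaemia, giving a narrow interval that excludes nothing. Recovering human peptide does not demonstrate recognition of mouse hormone, and cross-reacting material can give linear dilutions.

Keep your present checks, and add sera from about four mice with known high gastrin, such as mutants unable to secrete acid, and four normal mice matched for age, fasting and handling. Also dilute a high serum into the normal range to check that modest differences register.

Look at these animals first. Compute exp(mean ln positive − mean ln normal), with a Welch interval calculated on the logs. If the expected separation appears, analyse the investigator's groups likewise. If it vanishes or shrinks severely, write "assay uninformative" and send reserved aliquots for a radioimmunoassay validated in mice.

The evidence for this failure covers just one ELISA. Once yours has proved itself biologically under your conditions, routine high and normal controls will suffice.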